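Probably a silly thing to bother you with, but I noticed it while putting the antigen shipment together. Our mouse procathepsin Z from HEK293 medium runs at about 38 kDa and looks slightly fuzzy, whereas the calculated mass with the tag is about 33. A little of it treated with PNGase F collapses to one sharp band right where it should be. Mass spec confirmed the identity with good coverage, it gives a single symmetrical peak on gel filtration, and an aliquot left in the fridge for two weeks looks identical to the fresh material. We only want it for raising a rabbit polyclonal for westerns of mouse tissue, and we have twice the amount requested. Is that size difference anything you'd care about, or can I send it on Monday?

Send it on Monday. The extra 5 kDa and the fuzziness are ordinary N-linked glycosylation, as your PNGase F digest shows, and your other checks indicate a correct, homogeneous, stable protein. There's no need to deglycosylate it, since a rabbit polyclonal should recognise plenty of peptide epitopes on a western.

Note on the paperwork that it is glycosylated and runs at about 38 kDa, ask for pre-immune serum, and freeze your spare half in aliquots as a positive control and for affinity purification later. When you blot tissue, expect the mature enzyme to run below your antigen, because it lacks the propeptide and tag.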